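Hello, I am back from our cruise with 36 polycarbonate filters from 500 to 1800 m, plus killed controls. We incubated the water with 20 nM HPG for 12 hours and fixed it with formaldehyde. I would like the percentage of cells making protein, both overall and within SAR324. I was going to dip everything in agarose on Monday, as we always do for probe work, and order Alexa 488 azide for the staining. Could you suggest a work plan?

Please skip Monday's dip, since agarose before the click reaction roughly doubles background and buries dim cells. Order the picolyl version of that azide too, or expect to find only half as many positives.

Click the bare wedges with it at 5–10 µM in fresh copper mix for 30 minutes in darkness. Wash, dry, and only then embed and hybridise. Finish by transferring the cells onto 3% gelatine-coated slides, where background is about threefold lower. This whole sequence still needs validating, so rehearse on one filter and check that cells and signal remain.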